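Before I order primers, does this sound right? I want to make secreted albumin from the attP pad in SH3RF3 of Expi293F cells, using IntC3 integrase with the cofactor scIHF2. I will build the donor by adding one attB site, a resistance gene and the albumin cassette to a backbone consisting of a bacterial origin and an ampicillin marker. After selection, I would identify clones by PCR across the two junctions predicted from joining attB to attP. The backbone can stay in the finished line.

Order those primers and screen as you propose. An attB screen fails at this pad when the integrase has a second donor site to use. Specifically, with an 11 kb antibody plasmid bearing both attL and attB, IntC3 and scIHF2 yield selected, targeted Expi293F clones that mostly took in the full plasmid by way of attL. Your construct offers just one recombination site, attB, so your predicted junctions are the right ones.

Draw the circle opened at attB and inserted whole into the pad, with its backbone. For each end, place one primer in the pad and the other in the adjacent donor sequence. Run parental cells alongside as the negative control.

Pick more resistant colonies than you need, since survival alone does not show targeting. Finish with the ordinary clone validation by sequencing both junction products, confirming the internal order by PCR and measuring copy number. Then expand the single-copy clones and choose the one that secretes albumin best.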